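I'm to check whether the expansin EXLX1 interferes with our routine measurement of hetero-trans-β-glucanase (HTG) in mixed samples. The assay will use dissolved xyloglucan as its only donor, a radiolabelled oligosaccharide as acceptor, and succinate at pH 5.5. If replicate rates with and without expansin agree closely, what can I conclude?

I'd be accepting a negative result at the enzyme's optimum, which gives me pause, because favourable conditions can mask a helper. On insoluble cellulose, EXLX1 stimulates HTG at pH 4.5 and 6–6.8, but insignificantly at 5.5, where HTG possibly loosens the fibres itself.

For that kind of help to be masked, though, there must be fibres to loosen. My donor is dissolved and the tubes contain no cellulose, so access to cellulose cannot be limiting at any pH.

I'll therefore run the ordinary comparison, using triplicates, matched buffer and inactivated-enzyme blanks within the linear period. If the rates agree closely, I'll report that this amount of EXLX1 doesn't measurably interfere, and keep the assay as it is.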